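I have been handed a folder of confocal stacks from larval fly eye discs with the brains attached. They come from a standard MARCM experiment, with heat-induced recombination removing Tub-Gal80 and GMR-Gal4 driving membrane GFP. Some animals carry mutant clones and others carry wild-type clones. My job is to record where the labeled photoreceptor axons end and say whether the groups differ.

Green axons get into these images by two routes. Clone cells lose Gal80 and switch on GFP. Separately, Bolwig's nerve, the larval optic nerve, can be expected to glow despite Tub-Gal80. So even without clones I should see one bundle going down the stalk and beyond the lamina. If I simply logged endpoints, I would invent a deep projection in every hemisphere.

I'll therefore locate that nerve first in each stack and leave it out. It arrives from the mouth hook region, crosses the disc without any cell bodies there and finishes in the larval optic neuropil. If I can't find it, I'll check for tearing, inadequate depth or an absent driver or reporter.

Everything else earns a score only if I can follow it back to a green soma in the disc. I'll assign cell types with markers and treat both groups alike.

The evidence for this labeling is slim, and I don't know its cause. I'll ask for unshocked larvae of the complete genotype to see it for myself.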